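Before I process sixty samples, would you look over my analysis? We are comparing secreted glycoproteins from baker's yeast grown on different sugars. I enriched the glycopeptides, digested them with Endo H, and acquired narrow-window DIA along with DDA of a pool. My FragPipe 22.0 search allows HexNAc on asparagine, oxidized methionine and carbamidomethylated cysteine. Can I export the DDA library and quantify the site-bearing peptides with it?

Yes, a DDA library suits these samples. Trouble arises with that version when peptides carry varied intact glycans, since the default glyco-N-DIA workflow leaves out any composition without a UniMod identifier. Recovering that coverage calls for searching the DIA spectra themselves with an engine such as Byonic.

Your Endo H digestion trims yeast's high-mannose N-glycans to a single GlcNAc. You searched for that remnant as HexNAc, a standard UniMod entry, and your other two modifications are standard entries as well. None of your intended targets is exposed to the restriction, so you need neither a second engine nor a modified builder.

Go ahead in the ordinary way.

1. Accept DDA identifications at a 1% false discovery rate, and check that the modified asparagines lie in glycosylation sequons.
2. Export the library and extract all sixty DIA runs with identical settings.
3. Normalize the intensities, examine replicate agreement, and test for differences between sugars with a multiple-testing correction.

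When interpreting a change, remember that it may reflect either the amount of protein secreted or the occupancy of that site.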